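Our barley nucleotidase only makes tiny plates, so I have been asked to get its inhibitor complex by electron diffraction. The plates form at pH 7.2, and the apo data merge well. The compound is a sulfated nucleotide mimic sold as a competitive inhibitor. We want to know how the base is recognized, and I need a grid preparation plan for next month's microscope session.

Thin plates will equilibrate quickly, but fast diffusion cannot rescue poor affinity. Charged mimics can bind some hundred times more weakly a few pH units from their best value, even where real nucleotides bind well. Simply spiking the drop could buy me another apo structure.

Before making grids, I will titrate the inhibitor at several pH values, starting at 7.2 and continuing well past the activity peak, with substrate concentration [S] unchanged. Each pH needs its own Km to give Ki = IC50/(1 + [S]/Km). There is too little precedent to predict the answer, and 7.2 may prove fine.

If another pH is clearly better, I will wash the plates into fresh stabilizing solution as near that value as they allow. It will contain several hundred millimolar buffer, to resist carryover, and inhibitor just short of precipitating. Every later rinse or cryoprotectant must match in pH, buffer and inhibitor, because tiny crystals also lose ligand quickly.

I will look for the base as well as the sulfate in an omit map, and question pH first if the site is vacant.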